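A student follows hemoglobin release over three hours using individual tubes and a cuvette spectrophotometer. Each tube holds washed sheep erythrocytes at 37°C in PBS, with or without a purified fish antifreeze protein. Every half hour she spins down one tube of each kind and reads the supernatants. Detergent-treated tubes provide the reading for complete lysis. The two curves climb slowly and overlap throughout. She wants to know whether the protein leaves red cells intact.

**Question 1. Do the overlapping curves show that the protein is harmless?**

No. They show only that lysis did not exceed that in PBS. Washed cells can lyse in protein-free buffer, and added protein can reduce this background. Her protein could prevent some lysis while causing some of its own, concealing activity up to roughly the size of the background.

**Question 2. How should she repeat the time course?**

She should add tubes containing bovine serum albumin (BSA) in the same PBS, matched by molarity and also by mass if the proteins differ greatly in size. Starting at time zero, she should convert each absorbance to percent hemolysis with 100 × (A_test − A_BSA) / (A_full − A_BSA), using BSA from the same time point. PBS should be reported separately, since no typical gap is established and she must measure it in her tubes.

**Question 3. Would a small excess over BSA prove activity?**

No, because her protein might simply protect less well. She should check for a dose response and compare a second inert protein.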